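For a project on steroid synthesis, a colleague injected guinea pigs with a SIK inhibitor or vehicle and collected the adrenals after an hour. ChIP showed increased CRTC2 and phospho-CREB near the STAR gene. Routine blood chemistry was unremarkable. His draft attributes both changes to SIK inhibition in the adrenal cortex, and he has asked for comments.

Most people would start by explaining both signals from the intracellular pathway. Yet a downstream inhibitor can raise the upstream hormone and reproduce its full effect, as YKL-05-099 can with parathyroid hormone. That evidence is mixed, so he should check his own system.

He should measure ACTH from 30 minutes to 24 hours, including harvest, because routine chemistry cannot substitute. He should also test a structurally unrelated inhibitor that recruits CRTC2 without raising ACTH. Shared effects are probably on-target. Phospho-CREB appearing only when ACTH rises is probably indirect, which hormone blockade can test.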